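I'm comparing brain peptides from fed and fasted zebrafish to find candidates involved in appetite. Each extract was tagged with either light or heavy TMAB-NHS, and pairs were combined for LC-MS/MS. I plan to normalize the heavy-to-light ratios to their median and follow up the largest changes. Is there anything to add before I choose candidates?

TMAB ratios can shift without any biological change when a peptide contains Tyr, His or Cys, because reagent impurities can modify these residues unequally between tags. Median normalization cannot fix losses confined to particular sequences. Search again for iodinated Tyr and His (+125.897 and +251.793 Da) and cyanylated Cys (+24.995 Da). Whatever turns up, choose candidates only among peptides lacking all three residues, since side products can go unseen while the unmodified signal drops. Readmit the others only if one extract, split and labeled with both tags, shows matching intensities and negligible side products.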